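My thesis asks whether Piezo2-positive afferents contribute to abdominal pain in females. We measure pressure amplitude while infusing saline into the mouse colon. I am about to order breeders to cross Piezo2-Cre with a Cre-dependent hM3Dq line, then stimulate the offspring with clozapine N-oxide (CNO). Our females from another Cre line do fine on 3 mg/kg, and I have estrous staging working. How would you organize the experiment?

**Best answer:** Skip the hM3Dq breeders and deliver the receptor through the colon. In your proposed cross, ordinary CNO doses are lethal to females even though males tolerate them. Anything above about 0.01 mg/kg can cause prolonged dyspnea, whatever the estrous stage. Spinal delivery is no escape, since even 78 pmol intrathecally disturbs female breathing. Lung afferents are the suspected cause. Tolerance in other Cre lines or Cre-negative littermates cannot establish safety here.

Begin with animals carrying Piezo2-Cre alone, including males as positive controls. Mix about 5 µL of retrograde AAV encoding hSyn-DIO-hM3Dq-mCherry with 20 µL of saline. Roughly 3 cm from the anus, place four injections into the muscle wall over a 1 cm stretch, keeping clear of the lumen and blood vessels. Use trial labeling to settle the amount, and leave two months for expression.

On the test day, collect baseline pressures and inject CNO at 2 mg/kg intraperitoneally. This preparation should spare breathing, but stay with your first animals. Repeat the recording within one to two hours, checking that schedule with a short time course because it is borrowed from transgenic males.

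Afterward, look for mCherry in the T13–L2 and L6 dorsal root ganglia. L4 should be negative, and it is sensible to examine the vagal and upper thoracic ganglia as well. Estimate the effect within each sex, then test the interaction between sex and treatment.

Be prepared for sensitized males and unchanged females. With expression confirmed, that could be real biology, so do not simply increase the drug. To ask whether females need the channel itself, consider deleting Piezo2 with Nav1.8-Cre, which can lower their baseline sensitivity.

Only one laboratory's small experiments support all this. A subtle female response could be missed, and balloon-evoked visceromotor responses may behave differently from your readout.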